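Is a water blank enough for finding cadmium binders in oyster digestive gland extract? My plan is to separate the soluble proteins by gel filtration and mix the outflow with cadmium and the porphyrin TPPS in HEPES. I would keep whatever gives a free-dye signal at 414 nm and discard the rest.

You could throw away a real binder that way. Protein samples can move the reagent's absorption maximum, which may hide released dye, and a water blank won't reveal that. The evidence is limited and the size of the shift is unsettled, so test your own material.

Start with final concentrations of 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. That much SDS can suppress the shift better than smaller amounts. Run the column without detergent at 1 mL/min, introduce the reagent downstream, and follow 225 and 414 nm. Collect 1 min fractions in a second run without reagent.

Before discarding anything, scan 2 µM cadmium-free TPPS with and without your heaviest protein load, both in buffer and in SDS. In SDS, the 414 nm peak should keep its position and height, the Cd–TPPS blank should remain at 432 nm, and a known binder should read positive.

SDS may destroy a metal site by unfolding the protein. Use ultrafiltration with ICP-MS, free of dye and detergent, to confirm important results or to replace the assay if a check fails.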